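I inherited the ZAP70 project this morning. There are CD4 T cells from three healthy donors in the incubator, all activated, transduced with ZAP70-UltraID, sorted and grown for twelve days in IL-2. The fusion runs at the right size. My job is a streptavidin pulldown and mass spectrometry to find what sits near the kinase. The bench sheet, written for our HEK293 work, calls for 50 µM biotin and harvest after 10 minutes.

That sheet could leave me with nothing labeled, because expanded donor T cells can need around tenfold more biotin and hours of exposure. I'll begin with 500 µM, from an aqueous stock, for 16 hours at 37°C, or about 2 hours if we later need timing. The cells stay in their ordinary medium, as biotin starvation can stress them. These numbers are provisional, so I'll first blot 50 and 500 µM at both times beside no-addition and GFP-UltraID controls, then keep the least exposure that gives clear, bait-specific bands.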